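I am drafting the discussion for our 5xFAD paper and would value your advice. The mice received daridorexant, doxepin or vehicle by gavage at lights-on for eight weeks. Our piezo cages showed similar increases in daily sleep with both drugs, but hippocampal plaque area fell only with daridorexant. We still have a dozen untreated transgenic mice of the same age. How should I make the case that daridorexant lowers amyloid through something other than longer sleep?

Record EEG/EMG in your remaining mice under both drugs and vehicle before making that claim. Your argument requires doxepin to have added as much sleep as daridorexant, and the cages cannot establish that. Doxepin is a sedating antihistamine, and an awake mouse that lies still and breathes evenly can be scored as asleep. If much of its apparent gain was quiet wakefulness, your plaque result is just what a benefit of longer sleep would look like.

It takes little to cause this. Misreading one additional waking minute in twelve creates about an hour of false sleep a day. Because the drug causes the error, neither vehicle subtraction nor more mice will remove it.

1. After implantation and recovery, give each mouse all three treatments in balanced order, with washouts. Keep the original doses and lights-on gavage, and record piezo signals simultaneously.
2. Tabulate wake, NREM and REM hourly, then summarize each lighting phase separately. Look at your existing records too. Extra dark-phase sleep under doxepin would suggest sedation, although its absence would not validate the match.
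3. Subtract EEG sleep from piezo sleep to get the bias for every treatment and phase. Each drug's true gain is its piezo gain minus (drug bias − vehicle bias). Use your own values, since the evidence is too limited to supply a standard correction.
4. Compare daridorexant directly with doxepin on EEG total and NREM sleep. The confidence intervals must exclude any gap that is substantial relative to the gain over vehicle. A nonsignificant difference is not enough. If the match fails, reset the doses by EEG before repeating the plaque comparison.

If the match holds, write that duration alone does not explain the benefit, noting that sleep depth could differ. If you submit without confirmation, write: "Plaque burden differed despite similar piezo sleep estimates. Greater true sleep, altered sleep architecture and sleep-independent actions all remain possible."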